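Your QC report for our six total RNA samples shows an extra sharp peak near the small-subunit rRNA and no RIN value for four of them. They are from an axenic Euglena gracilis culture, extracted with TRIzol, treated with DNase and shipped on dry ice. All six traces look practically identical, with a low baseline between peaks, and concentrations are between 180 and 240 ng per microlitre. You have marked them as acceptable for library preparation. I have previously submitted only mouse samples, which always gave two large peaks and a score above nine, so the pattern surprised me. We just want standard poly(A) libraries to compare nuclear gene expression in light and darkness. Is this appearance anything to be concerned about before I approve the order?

No, this pattern is normal for Euglena gracilis, and you can approve the order.

- Its large-subunit rRNA naturally occurs as 14 pieces, so intact RNA gives additional peaks instead of the familiar mouse pair. Chloroplast rRNA can contribute too.
- The RIN algorithm expects conventional 18S and 28S peaks, so missing scores here don't indicate poor quality, and the two reported scores aren't meaningful either.
- Sharp peaks, low baselines and six matching traces are good evidence of intact RNA, and your concentrations are ample.

Standard poly(A) selection suits your comparison, since Euglena's nuclear mRNAs are polyadenylated. Have all six libraries prepared in one batch, and keep these traces as your reference for future extractions.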